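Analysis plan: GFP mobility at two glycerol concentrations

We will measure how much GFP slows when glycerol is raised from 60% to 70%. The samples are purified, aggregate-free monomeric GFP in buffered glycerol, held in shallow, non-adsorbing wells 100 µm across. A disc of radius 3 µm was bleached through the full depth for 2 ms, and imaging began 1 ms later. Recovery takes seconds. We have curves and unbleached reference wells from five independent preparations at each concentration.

The usual analysis fits one diffusion coefficient, D, to each recovery, and it can mislead when a few percent of the molecules move slowly. Those molecules linger in the beam, bleach deeply and pull the fitted D down even when the majority's mobility is unchanged. This is a concern in nuclei, although labs disagree on whether free GFP has a slow pool there, and anyone using cells should check their own residuals.

Our samples, however, contain a purified monomer in a uniform liquid, with no aggregates or adhesive surfaces to hold any of it back. There is no source of a slow pool. Bleaching and the delay also total only 3 ms, which is negligible beside the recovery. We will therefore use the standard one-component fit.

1. We will subtract background, divide by the reference signal to correct imaging losses, and normalise to the pre-bleach intensity. The model will need no further loss term.

2. We will confirm the disc radius, w, in the first post-bleach image, because D depends on its square.

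3. We will fit each complete curve by least squares to F(t) = F₀ + (F∞ − F₀) exp(−2τ/t)[I₀(2τ/t) + I₁(2τ/t)]. Here t is time since bleaching, F₀ and F∞ are the initial and plateau intensities, τ is the diffusion time, and I₀ and I₁ are modified Bessel functions.

4. We will calculate D = w²/(4τ) for each well and average the values within each preparation.

5. As routine quality control, we will plot mean residuals at each concentration to reveal problems such as focus drift or flow.

6. We will report both coefficients and their ratio, with 95% confidence intervals from resampling independent preparations.

A difference in D will be read directly as a change in the mobility of the whole GFP population.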